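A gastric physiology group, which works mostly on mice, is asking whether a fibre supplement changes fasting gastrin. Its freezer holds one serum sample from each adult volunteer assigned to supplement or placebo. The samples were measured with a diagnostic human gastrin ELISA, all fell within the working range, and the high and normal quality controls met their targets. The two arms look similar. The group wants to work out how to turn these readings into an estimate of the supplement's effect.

Model a reading as y = (r × g + b) × e. Here g is true gastrin, r is the response to sample hormone relative to the calibrator, b is serum background, and e is multiplicative error.

If r is small or b dominates, groups with different gastrin give nearly equal readings. This is a possible failure when a human kit is applied to mouse serum. There, a null result requires proof that the kit separates known high-gastrin mice from normal ones.

These sera came from people, however, and were measured within range by an assay established for human serum. With its quality controls passing, we can take r as near one and b as small. No animal controls or replacement assay are needed.

The model therefore reduces to ln y ≈ ln g + ln e. Errors common to both arms cancel on average, leaving d = mean ln supplement − mean ln placebo. Its standard error is SE = √(s₁²/n₁ + s₂²/n₂), using each arm's log-scale variance and size.

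Report the fold change exp(d) with limits exp(d ± t × SE), taking t at Welch's degrees of freedom.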